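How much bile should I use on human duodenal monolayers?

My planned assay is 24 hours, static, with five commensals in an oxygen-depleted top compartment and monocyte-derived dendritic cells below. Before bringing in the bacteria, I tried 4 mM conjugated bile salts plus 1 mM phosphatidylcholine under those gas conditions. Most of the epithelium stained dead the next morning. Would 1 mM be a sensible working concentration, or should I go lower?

Don't lower it yet. Bile that kills sterile hypoxic monolayers can be tolerated with commensals present, and it curbs their otherwise damaging overgrowth. Your test may have rejected a working dose.

Run 0, 2, 4 and 8 mM with and without bacteria, keeping your lipid ratio, hypoxia and dendritic cells. Choose the dose nearest 4 mM whose inoculated wells match sterile, bile-free hypoxic wells for live/dead staining and Lucifer Yellow permeability. Neither bile alone nor bacteria alone has to pass. Support for this effect is limited, so confirm it with your donor and strains.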